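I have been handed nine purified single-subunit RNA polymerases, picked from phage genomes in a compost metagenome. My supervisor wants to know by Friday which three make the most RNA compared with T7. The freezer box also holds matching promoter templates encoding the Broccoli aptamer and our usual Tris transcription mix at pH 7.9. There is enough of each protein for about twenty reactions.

If I use that mix alone, I will learn which enzymes tolerate T7's conditions. Some phage polymerases peak sharply near pH 6.5, and I could underrate those by roughly two- to sixfold. Going down to 7.0 could still miss most of the gain. Few enzymes have been characterized this way, so I will have to check mine directly.

My first plate will therefore have all nine, plus T7, at pH 6.5 and 7.5, at 37 °C. Tris buffers poorly below 7, so I need 40 mM MES and HEPES, respectively. I will measure pH warm, with NTPs and magnesium added.

Broccoli itself responds to pH, so every sample gets diluted into the same neutral dye buffer before reading. Each score will be the candidate's best blank-subtracted signal divided by T7's best.

Anything weak but active gets a titration from 6 to 9 in half units before I drop it. Before naming three winners, I will measure purified RNA mass at our working length and multiply by the full-length fraction from a denaturing gel.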